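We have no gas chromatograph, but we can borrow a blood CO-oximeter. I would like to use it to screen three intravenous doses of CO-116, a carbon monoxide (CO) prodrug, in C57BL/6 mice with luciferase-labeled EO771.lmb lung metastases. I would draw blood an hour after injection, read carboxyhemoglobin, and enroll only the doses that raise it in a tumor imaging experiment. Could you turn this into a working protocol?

Put the tumor imaging first, and let all three doses into it. In these mice, CO-116 can slow tumor growth without measurably raising lung CO at one hour, and blood carboxyhemoglobin may show no clear rise either. Your screen could eliminate a useful dose before you ever saw its effect.

1. Begin at 5 mg/kg intravenously three times weekly, and choose your other doses around it. Give each dose a concurrent control group receiving the matched CO-depleted product. Use about six tumor-bearing mice per group.

2. Write down the selection rule before collecting data, including how much slowing is meaningful and how much weight loss is unacceptable.

3. Treat for two to four weeks, monitoring body weight and imaging bioluminescence weekly. If you compare schedules too, run them together at equal weekly totals.

4. For each dose and its control, fit ln(signal) = a + b×day + c×treatment + d×day×treatment with generalized estimating equations, clustered by mouse. Code the prodrug as 1 and the control as 0, so that a negative d means slower growth.

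5. If you want the oximeter to contribute, sample early as well as at one hour. Verify that it reads mouse blood properly with untreated and CO-spiked samples, and fix any failure. Treat carboxyhemoglobin as supporting evidence only if it follows tumor response across doses.

6. Before interpreting level readings, estimate the group size needed as 16×(standard deviation/difference)², using the variation in your own blood measurements. A rise equal to one standard deviation takes about 16 mice per group.

7. Confirm the tumor response by lung histology.

This is a workable way to choose, although it has not been shown to outperform other approaches. Take forward the lowest tolerated dose with a meaningful effect and a 95% confidence interval for d entirely below zero, even if the oximeter cannot tell it from its control.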